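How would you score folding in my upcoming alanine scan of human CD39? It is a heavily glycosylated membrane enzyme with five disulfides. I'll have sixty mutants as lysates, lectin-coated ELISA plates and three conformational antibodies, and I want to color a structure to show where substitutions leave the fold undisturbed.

Titrate into the linear range on wild type, subtract mock and flag mutants with all three antibodies under 50% of wild type. Don't color the rest tolerant yet. In hepatitis C E1E2, ELISA passes can look misfolded by flow cytometry of fixed, permeabilized cells, with neither readout proven superior. CD39 could share that problem, so assay about ten passes both ways, including buried and conserved sites.

If they agree, label your figure as ELISA binding and spot-check key positions. If not, retest that region in both formats and color conflicts as format-dependent until stability or activity measurements resolve them.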